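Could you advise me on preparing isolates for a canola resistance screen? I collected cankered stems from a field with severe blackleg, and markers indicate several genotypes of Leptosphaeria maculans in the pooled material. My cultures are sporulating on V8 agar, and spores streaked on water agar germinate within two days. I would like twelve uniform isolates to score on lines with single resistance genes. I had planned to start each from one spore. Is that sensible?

Yes, go ahead with single spores. That approach becomes a bottleneck with clubroot, whose agent grows only in living roots and seldom establishes from one spore. There, it pays to inoculate with the whole contents of one washed, intact host cell, which usually gives a nearly pure isolate, and then verify its purity. Your fungus germinates and grows on agar. A single spore therefore never has to infect a plant, and you can see that it is alive before choosing it.

Spread a dilute spore suspension on water agar and examine it once germ tubes appear. Under the microscope, find germlings that clearly come from one spore and lie well away from their neighbors. Cut each out and move it to its own V8 plate, taking a few extras to cover contamination. Draw your twelve from different stems, so that you do not keep sampling the same genotype.

Store a stock of each, then score them separately on your lines alongside a susceptible control. Twelve isolates may still miss the field's rarer races.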